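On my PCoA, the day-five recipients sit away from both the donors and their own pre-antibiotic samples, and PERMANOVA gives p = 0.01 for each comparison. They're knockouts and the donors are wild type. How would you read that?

My best bet is a community still in transition, with partial engraftment on top of antibiotic recovery. Day five is early, since engraftment after gavage takes about a week or more, and fast growers often dominate before the slower anaerobes establish. It doesn't yet show either a failed transplant or a genotype effect.

I'd consider these explanations in order:

1. The community hasn't settled. Look for low diversity and blooms of Enterobacteriaceae, Enterococcus or Lactobacillus. Resample at days 14 and 28, when distance to the donor should be falling.
2. Engraftment was poor. Few donor-specific variants will be present, and recipients will resemble antibiotic-treated vehicle controls, if you have them. Next time, allow a 48-hour washout and give fresh slurry in reduced PBS on three consecutive days. Pilot your pairing, since gavage can work in one direction between colonies yet fail in the other.
3. The knockout selects a different community. This becomes convincing if the separation persists while wild-type littermates given the same inoculum converge on the donor.
4. Batch effects are contributing. If day-five samples were processed separately, re-extract and sequence a few from each group together.

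The quickest check uses the data you already have. List the sequence variants present in donors but absent from recipients before antibiotics, then calculate how many appear in each mouse at day five and what share of reads they hold. Many donor variants at skewed abundances would support the first explanation. Plot each mouse's distance to donor and baseline too, since two PCoA axes can mislead.

The p values don't tell you which group the recipients are closer to, and identical values may simply be the floor from 99 permutations. Use at least 999, report R², and check dispersion with betadisper. Restrict permutations within mouse for the baseline comparison, and remember that cagemates aren't independent.

If it remains ambiguous, repeat with knockout and wild-type littermates, each given transplant or vehicle, in at least three cages per group, and sequence the inoculum itself. If you need engraftment by day five, co-housing each depleted female with a female donor can work in about a day. Verify that in your knockouts, as it may not rescue a pairing that fails by gavage.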